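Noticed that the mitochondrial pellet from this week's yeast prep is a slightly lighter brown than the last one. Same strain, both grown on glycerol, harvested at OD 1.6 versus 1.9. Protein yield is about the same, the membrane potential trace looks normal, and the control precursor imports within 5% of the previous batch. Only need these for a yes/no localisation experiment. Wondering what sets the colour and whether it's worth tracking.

Your mitochondria sound fine, so go ahead with the localisation experiment. Normal membrane potential and import within 5% of the previous batch tell you much more than the shade of the pellet.

The brown comes mainly from the haem in respiratory cytochromes, with contributions from iron-sulfur proteins and flavins. Small differences between preps usually have ordinary explanations:

- Pellet packing changes the appearance. A looser, wetter pellet looks paler, and judging against your memory of the last one is unreliable anyway.
- Crude preps carry variable amounts of pale material, such as ER and other membranes, depending on homogenisation and how much of the fluffy upper layer you keep.
- Cytochrome content shifts with aeration, medium batch and growth phase. OD 1.6 versus 1.9 is a small difference, so I wouldn't expect much from that alone.

I wouldn't track colour formally. A few words in the prep record are enough, alongside harvest OD, yield, potential and control import. Keeping the culture volume, flask size and shaking speed constant will remove much of the variation. It would only be worth investigating if a pale pellet came with slow growth on glycerol, weak potential or poor import. In that case, blot equal amounts of the old and new preps for porin, Cox2 and an ER marker such as Sec61 to distinguish lower purity from lower respiratory chain content.

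For the localisation itself, use the controls you would need with any batch. If you're importing the candidate, run it with and without membrane potential and proteinase K, remembering that outer membrane and many intermembrane space proteins don't need a potential. If you're blotting fractions for it, include mitochondrial, ER and cytosolic markers, because appearing in a crude pellet doesn't by itself make a protein mitochondrial. A sucrose gradient is only worth adding if that result is ambiguous.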